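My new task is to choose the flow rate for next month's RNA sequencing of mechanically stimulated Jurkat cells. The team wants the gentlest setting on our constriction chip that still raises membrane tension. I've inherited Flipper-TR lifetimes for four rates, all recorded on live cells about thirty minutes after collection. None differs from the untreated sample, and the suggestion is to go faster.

I can't choose from these readings, because thirty minutes could erase every response. Lifetime increases can survive fixation, so I'll stain live cells, rerun each rate, and collect directly into paraformaldehyde (4% final, 15 minutes, room temperature). Untreated cells get identical fixation. Since the approach is sparsely tested, I'll also fix stained cells swollen in half-strength PBS and check that they read above fixed isotonic ones. If so, I'll pick the lowest rate that reproducibly lengthens lifetime. If not, I need quicker fixation or live imaging before we commit to sequencing.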